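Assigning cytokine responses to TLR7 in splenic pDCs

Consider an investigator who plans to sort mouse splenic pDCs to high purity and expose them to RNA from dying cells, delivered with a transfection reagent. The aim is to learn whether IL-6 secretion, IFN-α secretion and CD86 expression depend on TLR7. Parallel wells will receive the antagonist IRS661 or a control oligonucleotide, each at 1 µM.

The traditional 15-mer control cannot be presumed inert. In marrow-derived pDC cultures, 1 µM elicits IL-6 and some IFN-α and amplifies polyU-induced IL-6, although agonist-driven IFN-α looks nearly normal. Other cells might supply that IL-6, and the response of pure pDCs is uncertain.

Begin with a fully phosphorothioated scramble of IRS661, treating it as a candidate. Test vehicle, 15-mer and scramble at the working dose, with and without RNA, keeping transfection reagent throughout. Measure all three readouts at 24 hours, and retain the scramble only if none departs from vehicle.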